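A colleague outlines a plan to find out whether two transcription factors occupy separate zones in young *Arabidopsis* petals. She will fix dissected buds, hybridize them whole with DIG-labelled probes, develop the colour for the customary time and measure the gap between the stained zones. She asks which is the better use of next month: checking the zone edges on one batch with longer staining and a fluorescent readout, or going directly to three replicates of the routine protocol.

Check the edges first, because the claimed gap depends entirely on where each signal stops. For SPCH in *Callitriche japonica* leaf primordia, colour staining gives a basal domain, while tyramide fluorescence with clearing and confocal imaging adds apical cells overlapping the MUTE domain. That may not carry over to petals, but replicating one stain cannot test the risk.

For each probe, prepare and hybridize a single batch of equally sized petals under the fluorescence protocol. Separate it only at detection, into customary development, longer development and fluorescence, and give each portion a sense control. Copy the fluorescence procedure intact before adjusting it: mouse anti-DIG and goat anti-mouse antibodies, Alexa Fluor 488 tyramide, two days in 1% Calcofluor White in ClearSee, then confocal imaging. Score clustered granular dots that are absent from controls.

Matching edges would justify routine staining of this material. Longer development may suffice if it finds the same extra cells as fluorescence and its control stays blank. If fluorescence alone extends either zone, run the replicates with fluorescence.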